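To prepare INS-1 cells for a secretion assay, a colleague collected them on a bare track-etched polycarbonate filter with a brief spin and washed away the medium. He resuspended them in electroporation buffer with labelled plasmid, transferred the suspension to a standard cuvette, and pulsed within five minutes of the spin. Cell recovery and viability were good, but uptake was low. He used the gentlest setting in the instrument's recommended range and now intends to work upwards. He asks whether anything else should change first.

Nothing else needs to change first. Bare polycarbonate is a concern when cells are spun onto nanopores and pulsed there within minutes. Delivery then seems to depend on rapid adhesion and sealing, and an alumina coating can improve it greatly.

Here the cells were pulsed in suspension in a cuvette. The filter served only for washing, and no cell needed to seal against it. Coating it would not improve delivery. Low uptake with good survival at the gentlest setting is an ordinary reason to increase the field.

He should test several voltages within the recommended range, keeping buffer, cell density, plasmid concentration, cuvette gap and pulse length fixed. He should include untreated cells and cells pulsed without plasmid, and measure labelled plasmid promptly after washing. He can then reseed known numbers and record expression and absolute cell counts at 48 hours, which captures losses that a viability stain would miss. The setting that yields the most healthy, expressing cells is the one to confirm and use.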